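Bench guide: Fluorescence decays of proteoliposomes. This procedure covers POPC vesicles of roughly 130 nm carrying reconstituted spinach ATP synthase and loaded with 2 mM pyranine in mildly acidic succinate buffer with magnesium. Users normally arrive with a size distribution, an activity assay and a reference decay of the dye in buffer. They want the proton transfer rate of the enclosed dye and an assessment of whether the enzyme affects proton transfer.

Pyranine enclosed in POPC can transfer its proton at only about half its bulk rate, even without protein. The likely reason is contact with inner-leaflet lipid, which is far more plentiful than the dye.

1. Prepare dye-loaded, protein-free vesicles as your baseline. A solution reference would make encapsulation look like an enzyme effect.
2. Pass every sample through a desalting column shortly before use, because external pyranine masks the slower population.
3. Measure 440–470 nm emission under 400 nm excitation. Keep the interior below the dye's pKa of about 7.1 so that enough remains protonated.
4. Extract the rate from the early decay, allowing for the instrument response. Initialize it at 5 ns⁻¹ and leave it adjustable, since this figure is tentative and needs confirming in your buffer.
5. Refilter any baseline sample that gives about 9 ns⁻¹. Carryover and leakage must be excluded before you accept a bulk-like interior.
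6. Test for effects at the membrane with lipid-tethered pyranine. An active enzyme can alter surface proton transfer while the enclosed dye's decay stays the same.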